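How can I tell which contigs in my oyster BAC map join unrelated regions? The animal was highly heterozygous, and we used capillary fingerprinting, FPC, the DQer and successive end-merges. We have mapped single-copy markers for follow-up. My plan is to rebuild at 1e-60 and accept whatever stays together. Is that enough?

No. False joins with strong band sharing arise in the initial build, outlast the DQer and mostly withstand 1e-60. Their leftover Q clones are a better clue. Rank contigs by Q clones divided by total clones, and start above roughly 20%, ignoring tiny contigs with one Q. Test markers on several clones from each part. Split when at least two clones anchor to each of two chromosomes, never on Q fraction alone. This signal has worked unevenly across labs, so test random low-Q contigs too and compare how often each group proves chimeric.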